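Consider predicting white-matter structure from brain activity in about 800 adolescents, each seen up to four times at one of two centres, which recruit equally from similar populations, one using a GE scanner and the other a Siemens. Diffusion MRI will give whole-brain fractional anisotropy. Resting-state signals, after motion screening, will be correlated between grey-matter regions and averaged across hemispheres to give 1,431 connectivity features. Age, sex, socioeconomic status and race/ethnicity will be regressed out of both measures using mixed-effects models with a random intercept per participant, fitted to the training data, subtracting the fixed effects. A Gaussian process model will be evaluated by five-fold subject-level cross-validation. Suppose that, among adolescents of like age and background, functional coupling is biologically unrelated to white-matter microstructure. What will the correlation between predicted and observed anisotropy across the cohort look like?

The anisotropy value begins in tissue but passes through a scanner, whose gradients, coils, sequence and reconstruction all affect it. GE and Siemens systems commonly give systematically different values, and whole-brain averaging removes random noise while preserving that offset. The resting-state signal passes through the same machine, acquiring its pattern of noise, distortion and dropout. Small shifts across 1,431 features can together identify the scanner very accurately.

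The regression then removes demographic effects, but scanner is absent from the model. Because the centres recruit similar populations, demographics will absorb little of it. The participant intercepts can absorb the offset during fitting, but only fixed effects are subtracted, so it stays in both sets of residuals. Subject-level cross-validation does not remove it either, since both scanners appear in every training and test set. The Gaussian process can therefore recognise the scanner from connectivity and predict that scanner's mean anisotropy.

With equal groups and near-perfect scanner recognition, an offset of d within-scanner standard deviations gives a correlation of about d/√(d² + 4). Offsets of 0.5, 1 and 2 give roughly 0.24, 0.45 and 0.71. The offset would have to be below about 0.15 to disappear into sampling noise, whereas one standard deviation or more is quite plausible between vendors. Residual head motion could also link the measures, but after screening its contribution is probably much smaller.

The pooled correlation will most likely be clearly positive, as a rough estimate 0.4 to 0.7, despite the absence of any biological relationship. A plot of predicted against observed values should show two clouds, one per scanner, with little slope inside either. Scanner should be included among the fixed effects removed from both measures within training folds, and accuracy should be reported within each centre. The correlation should then fall to near zero.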